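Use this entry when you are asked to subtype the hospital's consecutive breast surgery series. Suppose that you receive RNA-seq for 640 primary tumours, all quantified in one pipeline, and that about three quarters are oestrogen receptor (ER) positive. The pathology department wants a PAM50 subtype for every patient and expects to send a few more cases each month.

The natural first move is to centre on a random ER-matched subset and report the nearest centroids. Doing so leaves about 5% of RNA-seq calls differing between draws, and using hundreds of reference tumours does not cure it. Follow the full procedure, in which steps 4 and 5 matter most.

1. Normalise all 640 tumours uniformly and keep a copy of the log2 matrix. Include the whole series, because the procedure calls for a large cohort with representative receptor status.

2. Draw 90 ER-positive and 60 ER-negative tumours, and subtract their gene medians from every tumour. This supplies the 60/40 balance that PAM50 centring expects and exceeds the minimum of 50–100 tumours.

3. Assign each tumour to the centroid with the highest Spearman correlation. Do not release these calls. Where two centroids are almost tied, the particular tumours drawn in step 2 decide which wins.

4. Return to the uncentred matrix and average each gene within each assigned subtype, across the full series. Add the subtype means and divide by the number of subtypes used, omitting Normal-like if it is scarce. This average of within-class averages (AWCA) is a steadier reference. Whether it owes that to equal weighting or to using the whole cohort each time is unsettled, but it works either way.

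5. Subtract the AWCA from the original log2 values and repeat the Spearman assignment. This brings disagreement between runs down to about 1–2%.

6. Record the gap between each tumour's two highest correlations and flag near-ties, so that pathologists can see which calls are borderline.

7. Save the AWCA with its quantification and normalisation settings, because it serves single new samples only when processing matches. Exchanging references between RSEM and FPKM data lowers agreement.

8. Send pathology the calls from step 5. Put each month's new cases through the same pipeline and classify them against the saved AWCA.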